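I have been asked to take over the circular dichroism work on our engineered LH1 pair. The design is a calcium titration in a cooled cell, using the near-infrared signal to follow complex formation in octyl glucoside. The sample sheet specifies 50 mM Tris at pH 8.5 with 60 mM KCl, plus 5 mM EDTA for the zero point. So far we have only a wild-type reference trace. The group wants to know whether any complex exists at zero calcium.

Everything hangs on the zero point, so what is in that cell? Using I = ½Σcz², with molar concentrations and charges, Tris contributes about 0.015 M, KCl 0.06 M, and EDTA with its counterions roughly 0.03 M. That is over 0.1 M, and a marginal construct may stop assembling without calcium around 0.06 M. No detector can see a complex that never formed. The reference trace is no reassurance, because wild type copes with this much salt.

I need to get near 0.02 M. I will drop the KCl, weigh out 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, and cut EDTA to 0.1 mM. Each calcium point gets a calcium-free partner with NaCl at three times the CaCl₂ molarity. After diluting the detergent to about 0.64% and cooling to 4 °C, I will also measure absorbance to compare LH1 with free pigment.

The salt threshold is poorly established, so I will add salt back in a separate series. A flat trace will mean only that I saw no assembly in that solution.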